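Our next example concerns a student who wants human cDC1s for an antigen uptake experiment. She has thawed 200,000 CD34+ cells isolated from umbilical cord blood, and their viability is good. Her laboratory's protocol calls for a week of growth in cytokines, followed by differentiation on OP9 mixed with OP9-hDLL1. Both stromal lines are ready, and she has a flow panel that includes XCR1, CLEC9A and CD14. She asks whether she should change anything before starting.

She should follow the protocol as written. She expands the cells in cytokines, counts them, transfers them to the OP9 mixture, and gates XCR1+CLEC9A+ cells at harvest.

When would I tell her otherwise? I would do so if her progenitors came from the blood of adults who had not been mobilized. Those scarce cells sometimes refuse to expand without feeders, and they can fare poorly with only OP9 lines beneath them. For them, we would plate directly on irradiated human bone marrow mesenchymal stromal cells and OP9-hDLL1, in a 3:1 ratio, hoping for roughly ten times the live yield and a greater proportion of cDC1-like cells. Even there, laboratories disagree, and you would want to test both feeders side by side.

But look at her source. It is cord blood, the material for which her protocol was developed. Cord progenitors generally multiply well in cytokines, so omitting that week would throw away useful cells. Her routine count after expansion will confirm that they have grown, and she can then carry on.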